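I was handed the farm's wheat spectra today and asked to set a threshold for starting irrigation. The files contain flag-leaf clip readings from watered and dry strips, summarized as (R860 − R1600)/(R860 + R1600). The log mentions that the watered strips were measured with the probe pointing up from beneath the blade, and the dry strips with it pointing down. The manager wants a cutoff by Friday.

The probe direction tells me that the watered leaves were read on their undersides. That face gives more near-infrared and less 1600 nm reflectance, inflating the index, so my cutoff could trigger needless watering. I suspect tissue structure or composition, because the strongest water absorptions look deeper from above.

I'll collect paired top and bottom scans in both sets of strips and test face, watering and their interaction. I'll also invert PROSPECT for equivalent water thickness, which should escape the bias. If my pairs and some weighed leaves confirm that, I'll base the cutoff on it.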